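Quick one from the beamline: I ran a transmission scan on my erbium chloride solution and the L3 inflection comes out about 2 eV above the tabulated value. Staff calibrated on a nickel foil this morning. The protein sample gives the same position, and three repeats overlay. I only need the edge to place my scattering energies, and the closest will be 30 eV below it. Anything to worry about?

No, there is nothing to worry about. Tabulated edges refer to the element, and an Er(III) inflection a couple of eV higher is normal, given the chemical shift and the way the strong white line shapes the edge. The nickel K edge (8333 eV) is only 25 eV below erbium L3 (8358 eV), so the calibration should transfer well. Your overlaying repeats and matching protein scan also show that the position is stable.

To set up the scattering run:

1. Place your energies relative to your measured inflection, about 8360 eV, which puts the closest at about 8330 eV.
2. Space the others more widely as you move away, for example 60, 120 and 250 eV below the edge, to get roughly even steps in f′.
3. If you use tabulated f′ and f″, shift their energy axis up by 2 eV to match your edge. At 30 eV below, this changes f′ by only about 0.2 electrons, and you are clear of the white line.

Save the transmission scan, since you would need it to derive f′ by a Kramers-Kronig transform if you later decide to work within about 10 eV of the edge. One more scan at the end of the shift will document that the energy held steady.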